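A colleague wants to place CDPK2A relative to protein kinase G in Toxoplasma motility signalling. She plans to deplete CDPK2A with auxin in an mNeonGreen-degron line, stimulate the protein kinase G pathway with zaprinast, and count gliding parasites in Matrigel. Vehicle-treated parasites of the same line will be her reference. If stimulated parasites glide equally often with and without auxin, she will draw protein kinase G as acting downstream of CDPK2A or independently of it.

Each gliding fraction in this design comes from parasites that carried the tag long before they met auxin. The vehicle sample therefore shows what the tagged line can do, which may be less than what normal parasites do.

That matters for this kinase. There is a Toxoplasma CDPK2A mNeonGreen-degron line that glides less often than its parent in 3D Matrigel and loses nothing more with auxin. Depletion works in it, and ionophore-induced egress, plaque formation and competitive growth all respond. Equal gliding with and without auxin could thus look like a bypass by protein kinase G when there was no visible effect to bypass. How the tag behaves under zaprinast is something she will have to measure.

I recommend these changes.

1. Use the degron with an HA epitope. That version glides like the parent until auxin is added, after which about half as many parasites move. She gives up live imaging of the kinase, which her question does not need. The tag still carries a cost in plaque size and competition, so the parent stays in the design.
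2. Confirm depletion by HA immunoblot, trying 3 hours of 500 µM IAA first.
3. Run the tagged line and untagged parent with vehicle and auxin, both with and without zaprinast, over at least three biological replicates. Count the fraction moving, as speed will miss the defect.
4. Accept the line for each condition if its uninduced gliding matches the parent's or auxin affects it more than the parent. State that any low baseline may make the effect look smaller.
5. Treat a low baseline without such a response as inconclusive. That outcome calls for a short-epitope rebuild of a fluorescent line, or an independent perturbation if the line already carries HA.

She should first establish the unstimulated depletion defect in the HA line, and only then test whether zaprinast overcomes it.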